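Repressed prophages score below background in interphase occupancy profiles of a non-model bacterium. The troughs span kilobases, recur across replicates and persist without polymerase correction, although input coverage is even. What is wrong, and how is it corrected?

Probably nothing is wrong with the data, and the error lies in assuming that bound DNA must be enriched. Some silencer-coated regions are depleted, probably because those protein-DNA complexes partition away from the interphase. This happens with Rok in Bacillus subtilis and apparently with H-NS in Vibrio cholerae. Even input argues against copy number or mapping problems, and persistence without polymerase correction excludes oversubtraction.

The correction is to analyse the troughs as their own class of domain, treating them as candidates until binding is confirmed.

1. Retain negative values in the log2(interphase/input) track and smooth with a rolling median of about 500 bp.
2. Invert the track and call stretches of at least 1 kb above roughly the 90th percentile, keeping those shared by replicates. Report them separately from positive domains.
3. Compare them with host regions of similar GC content to check the main alternative, a composition bias in extraction or library preparation. Depletion that simply follows GC is suspect, but don't regress it out automatically, because silencers also prefer AT-rich DNA.
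4. Test a candidate from the H-NS, Lsr2, MvaT or Rok families by ChIP, or repeat the profile after removing it. Loss of the troughs with derepression supports silencer occupancy. Knockdown is safer if deletion might induce the prophages.

If there is no candidate, use qPCR to follow prophage and control loci through the extraction fractions, with and without crosslinking. Crosslink-dependent depletion implicates bound protein, which a prophage DNA pulldown could then identify.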